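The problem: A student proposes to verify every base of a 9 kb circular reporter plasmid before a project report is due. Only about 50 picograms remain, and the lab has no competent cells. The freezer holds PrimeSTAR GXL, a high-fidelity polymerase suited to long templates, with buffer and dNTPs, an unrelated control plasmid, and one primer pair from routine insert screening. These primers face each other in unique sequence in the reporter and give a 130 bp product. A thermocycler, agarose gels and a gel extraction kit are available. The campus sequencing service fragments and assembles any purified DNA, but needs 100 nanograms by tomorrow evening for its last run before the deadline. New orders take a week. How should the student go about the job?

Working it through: Fifty picograms of a 9 kb plasmid is about five million molecules, and the service needs 2,000 times more. Transformation and new outward-facing primers are unavailable. A single primer would copy linearly, yielding at most 1.5 ng in thirty cycles. Carrier plasmid would meet the mass requirement but leave the reporter with only one read in 2,000, an unreliable basis for assembly.

The screening pair appears to offer only 130 bp, but that expectation comes from short extensions and linear templates. On a circle, each primer can extend past the other's site and continue all the way round. The resulting opposite strands are offset by 130 bases, so they can anneal and fill in to give about 9.13 kb, comprising the whole plasmid with the screening segment at both ends. That molecule carries terminal sites for both primers and can be amplified further.

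The difficulty is competition. It also carries internal primer sites, which generate the short product and can obstruct full-length copying. At 0.2 µM in 50 µL, each primer supplies 10 pmol, which the short product could exhaust in roughly 23 cycles. However, 100 ng of long product is only 17 fmol. Starting from 10 pg, it needs about 1.5-fold growth per cycle over that period. The short product can therefore win overwhelmingly in number while a usable long band still forms. That efficiency is plausible but not assured.

Polymerase errors should be scattered across many starting molecules and vanish in the consensus. The primers do not hide any sequence either, because each site also occurs once as a template-derived copy.

The student should run GXL today with the existing pair, using about 10 pg per reaction, thirty cycles and a full ten-minute extension. Half the template should be held back for an overnight repeat. Any band near 9 kb should be gel purified away from the 130 bp product, pooled to reach 100 ng and submitted, with the duplicated ends merged after assembly. Success is uncertain, but this is the one route with a reasonable chance of covering every base by the deadline.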